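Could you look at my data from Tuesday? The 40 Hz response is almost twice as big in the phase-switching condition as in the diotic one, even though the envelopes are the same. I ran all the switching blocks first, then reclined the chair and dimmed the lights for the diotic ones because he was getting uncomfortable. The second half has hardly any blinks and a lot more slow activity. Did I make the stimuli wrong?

Your stimuli are probably fine. My best bet is that he got drowsy or fell asleep during the diotic blocks. Fewer blinks and more slow activity both fit, and sleep can roughly halve the 40 Hz response.

I'd check these in order:

- Look for alpha dropout, slow rolling eye movements, spindles and K-complexes, then plot 40 Hz amplitude minute by minute. If it falls as slow activity rises within the diotic blocks, drowsiness is very likely.
- Compare the noise in neighbouring frequency bins. Sitting upright adds muscle activity, and the postauricular muscle can inflate the response itself, so try a non-mastoid reference too.
- For reassurance, compare each ear's RMS level and envelope spectrum across the sound files.

Tuesday's data can't cleanly separate condition from alertness, so treat them as a pilot. Rerun with one- to two-minute blocks in ABBA or shuffled order, settling the chair and lights beforehand. A silent subtitled film and a break every ten minutes will help him stay awake.

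Before you do, check whether 40 Hz is a multiple of your switching rate, as it is for 5 or 8 per second. If so, a harmonic of the switching response could leave a modest difference even when he's wide awake, so take your envelope measure from the diotic blocks.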